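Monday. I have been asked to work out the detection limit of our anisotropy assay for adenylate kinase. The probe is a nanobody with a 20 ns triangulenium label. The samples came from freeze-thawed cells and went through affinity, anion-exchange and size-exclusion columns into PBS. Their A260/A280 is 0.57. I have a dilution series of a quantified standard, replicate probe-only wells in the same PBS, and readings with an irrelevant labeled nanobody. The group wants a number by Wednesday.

My first question is whether anything besides the target could slow this probe. With crude freeze-thaw supernatant, I would suspect DNA and RNA. They stay dissolved through a hard spin and can raise the free probe's anisotropy, perhaps by increasing viscosity or binding the dye. In that material I would digest with a nuclease before trusting a blank.

These samples, though, have passed through three columns, and an A260/A280 of 0.57 is what I expect of clean protein. There is no appreciable nucleic acid to digest. Adding enzyme and warming the samples would cost time without a likely benefit, and PBS is the right blank for protein in PBS.

I will use the data as they stand. I will subtract the irrelevant nanobody's readings consistently from standards, samples and blanks, then fit the approximately linear part of the curve below saturation. With σ as the standard deviation of the corrected blanks, the detection limit is 3.3σ/slope. My report will state that the figure applies to purified protein in this buffer.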